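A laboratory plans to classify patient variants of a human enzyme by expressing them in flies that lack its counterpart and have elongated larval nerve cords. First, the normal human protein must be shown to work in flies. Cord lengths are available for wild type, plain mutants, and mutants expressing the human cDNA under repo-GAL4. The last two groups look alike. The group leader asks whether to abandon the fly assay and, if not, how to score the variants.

**1. Do these data justify abandoning the assay?**

They do not. The repo-GAL4 driver is a lethal insertion in repo, a gene needed for glial differentiation, and one copy can make a mutant's long cord considerably longer. The human protein could be removing as much length as the driver adds. Evidence for this enhancement is limited, so it needs testing in this stock.

**2. What measurement should decide the matter?**

Measure mutants carrying the same driver chromosome and reporter but no cDNA. Call their mean D, the expressing mutants' mean R, and the wild-type mean W. Estimate D − R with a confidence interval. A clearly positive difference supports continuing, once UAS-only mutants exclude leak. A narrow interval around zero indicates little rescue.

**3. How should each variant be scored?**

Calculate (D − V)/(D − W), where V is the variant's mean, and compare it with the normal protein's (D − R)/(D − W). Against plain mutants, a working variant could seem inactive, and an inactive one could seem harmful. Partial scores may include correction of the driver's contribution, so they do not prove repair of the original defect.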